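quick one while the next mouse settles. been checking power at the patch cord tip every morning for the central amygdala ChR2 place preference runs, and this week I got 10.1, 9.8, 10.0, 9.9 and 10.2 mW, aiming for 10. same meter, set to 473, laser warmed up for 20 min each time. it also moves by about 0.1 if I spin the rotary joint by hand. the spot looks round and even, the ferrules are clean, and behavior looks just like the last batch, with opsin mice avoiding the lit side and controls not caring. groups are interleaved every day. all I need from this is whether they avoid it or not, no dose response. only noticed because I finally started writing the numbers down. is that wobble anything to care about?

No, that wobble is fine. You're within 2% of your target, which is ordinary variation for a laser, fiber coupling and meter, and a 1% change on turning the rotary joint is good performance.

A difference of 0.2 mW at 10 mW will barely change how much tissue you activate, and is smaller than the usual differences in transmission between implants. Since you interleave groups, both get the same daily variation anyway, so it can't account for opsin mice avoiding the lit side while controls don't.

Keep the same warm-up and morning check, and don't adjust the coupling to chase exactly 10.0. For your methods, you can report approximately 10 mW at the patch cord tip, measured daily, with a range of 9.8 to 10.2. Go ahead and run the next mouse.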